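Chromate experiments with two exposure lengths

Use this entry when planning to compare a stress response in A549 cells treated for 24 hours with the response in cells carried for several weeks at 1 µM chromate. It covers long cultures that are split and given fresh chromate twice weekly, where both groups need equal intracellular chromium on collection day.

1. Pilot the long treatment for two weeks, measuring chromium weekly beside untreated and 24-hour 1 µM cultures. Expect about a third of the one-day level, so equal dosing won't match. My own hunch is that growth dilutes the metal.
2. Divide chromium by total cell volume, so that differing cell yields don't distort the comparison.
3. If the long treatment reads lower, multiply 1 µM by the long-to-short ratio for a provisional acute dose.
4. Test doses around it, in case uptake isn't proportional, and use the interpolated match for your experiment.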